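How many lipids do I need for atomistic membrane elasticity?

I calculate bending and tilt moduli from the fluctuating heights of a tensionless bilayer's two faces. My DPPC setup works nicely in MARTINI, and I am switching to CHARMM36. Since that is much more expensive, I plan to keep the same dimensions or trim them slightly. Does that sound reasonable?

Go bigger. The leaflets decouple near qd = 0.82 nm⁻¹ in CHARMM36 DPPC, about a quarter below MARTINI's value, so your box loses usable modes that no extra runtime restores. To approach 5% in bending modulus, use about 1,800 lipids and sample well beyond several hundred nanoseconds.

With box length L and interleaflet height cross-spectrum C, fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], treating qd as unknown along with both moduli. This sizing has a narrow evidence base, so verify that more than three distinct wavevector magnitudes lie under 0.9 times your fitted qd.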